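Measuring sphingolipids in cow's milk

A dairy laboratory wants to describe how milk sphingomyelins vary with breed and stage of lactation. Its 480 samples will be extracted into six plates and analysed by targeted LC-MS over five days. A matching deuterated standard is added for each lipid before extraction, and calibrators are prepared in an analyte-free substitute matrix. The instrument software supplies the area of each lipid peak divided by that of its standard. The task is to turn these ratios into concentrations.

The ratio produced by a fixed amount of lipid can change during a long run, even when the internal standard is its exact, co-eluting analogue. This has been noticed most often in sphingolipids. A result is then multiplied by roughly the current calibration slope divided by the slope used, so a slope that has grown by a quarter makes unchanged milk appear a quarter richer. One fit through all the week's standards leaves that time trend intact. The remedy is to calibrate close to each sample.

1. Place a complete calibration series on every plate, at even intervals, and preferably add one at the end. Randomise breeds and lactation stages across the sequence.
2. Make a pooled milk quality control (QC) and inject it about six times per plate, or at least once per 20–30 samples.
3. Fit R = a + bC to each series on its own, with 1/C weighting, where R is area ratio and C is concentration. For exploratory work, accept curves with r² above 0.99 and at least six standards within 25% of nominal. Regulated testing demands tighter limits.
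4. For every sample and QC, take the accepted curve closest in injection time on that instrument and calculate C = (R − a)/b. If calibrators are instead spiked into milk, the intercept contains native lipid, so use C = R/b, provided blanks are negligible.
5. Graph slopes and QC concentrations against time for each lipid class. Calculate the QC coefficient of variation using both a single curve and the nearest curves. Corrected values should have a CV within 25%, with no trend or jumps between curves.

The cause and usual direction of this drift remain unsettled, and short runs or stable classes may need no correction. Combine curves only when your own slopes and QCs demonstrate stability.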